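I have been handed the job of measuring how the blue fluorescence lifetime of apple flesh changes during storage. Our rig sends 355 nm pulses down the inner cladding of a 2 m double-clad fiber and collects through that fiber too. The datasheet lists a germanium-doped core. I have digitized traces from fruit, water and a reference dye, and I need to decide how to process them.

Most people would first try filtering out any fiber background, but this core emits in the apple's bands. Timing should serve me better. The glow arises mainly at the launch end, so I expect an early burst, with the fruit's pulse following one round trip later, about 20 ns. Including the burst would make my lifetimes too short. I will start my window in the dip between them, keeping the fruit's whole rise and five to seven lifetimes. Since this is little tested across fibers, I will first check that water reads flat there.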